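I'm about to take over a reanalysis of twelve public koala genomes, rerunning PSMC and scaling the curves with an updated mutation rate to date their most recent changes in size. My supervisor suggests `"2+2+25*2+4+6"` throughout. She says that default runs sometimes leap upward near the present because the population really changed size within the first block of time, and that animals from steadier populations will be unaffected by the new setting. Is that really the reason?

Her explanation is only a possibility. The grouping of the earliest intervals can determine whether a spike appears, but why genomes react differently to splitting is unknown. I therefore can't use her account to declare any animal safe. Among koalas, splitting takes the spike out of some genomes and introduces one in others.

So I need three runs per genome that differ only in `-p`: her pattern, `"1+1+1+1+25*2+4+6"` and the default `"4+25*2+4+6"`. Without that last one, I couldn't recognize a spike that I had introduced myself. The new mutation rate just rescales the axes, so it won't remove one.

I'll overlay each set and retain the default wherever the curves match and are free of spikes. Peaks that vanish under another setting get no date and no story. For those animals, my working rule will be to take the curve with the weakest single-interval peaks, without penalizing broad rises. If a spike survives everything, I'll inspect data quality and leave that period open unless another method backs it. I'll give her every overlay, along with my rule and the pattern chosen for each koala.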